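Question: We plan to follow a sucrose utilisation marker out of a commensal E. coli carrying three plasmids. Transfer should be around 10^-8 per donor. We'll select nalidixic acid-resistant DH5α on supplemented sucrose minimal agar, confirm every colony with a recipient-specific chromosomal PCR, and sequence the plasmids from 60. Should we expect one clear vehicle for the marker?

Best answer: Most people would worry about resistant donor mutants posing as transconjugants, but your chromosomal PCR will catch those.

I'd look instead at combining a tiny success rate with a single destination. Scarce transfers can involve genes hopping or molecules joining, and the destination can affect which outcomes are seen. With three plasmids available, your marker may have several vehicles, yet DH5α could present a convincing sole winner.

With a multi-plasmid Salmonella donor, changing the recipient can change the recovered product, even between recA⁻ laboratory strains. There is no known mechanism and reports from other labs vary, so for your commensal this is a suspicion to check.

Spend the 60 colonies as 20 each from DH5α, HB101 and a non-K-12 laboratory strain, all sucrose-negative and counterselectable. Mate them in parallel with four independent donor cultures, and type for the marker and all three replicons. If the recipients disagree, report them separately and add another. Finally, transform each kind of product into the same plasmid-free host and cross it with a common recipient and its original one. A steep increase points to a rare rearrangement followed by easy conjugation, while no transfer suggests that it needs a helper.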